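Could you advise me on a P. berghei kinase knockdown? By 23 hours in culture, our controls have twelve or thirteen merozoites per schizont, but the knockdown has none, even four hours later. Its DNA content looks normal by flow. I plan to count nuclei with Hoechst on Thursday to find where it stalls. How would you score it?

Score Giemsa smears from the same samples too, and call the fluorescent spots "Hoechst foci". Before segmentation, separated chromosome sets can share one nucleus, so Hoechst alone may hide a failed final division.

For each stain, compare the fraction of schizonts exceeding ten with your controls, checking that the stains agree in segmented cells. Many foci but few Giemsa nuclei would suggest segregation without that division. Report both counts. The evidence behind this reading is thin and Giemsa can merge adjacent nuclei, so confirm it by imaging the envelope.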